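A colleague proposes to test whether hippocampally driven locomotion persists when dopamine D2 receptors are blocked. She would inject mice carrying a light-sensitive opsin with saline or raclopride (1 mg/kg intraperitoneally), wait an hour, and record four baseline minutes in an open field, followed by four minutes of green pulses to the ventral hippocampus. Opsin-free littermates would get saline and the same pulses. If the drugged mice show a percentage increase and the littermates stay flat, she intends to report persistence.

Her littermates need raclopride too. Under exactly these conditions, drugged mice speed up during the light without any opsin, whereas undrugged opsin-free mice do not, so her controls would falsely reassure her.

She should give both groups both injections in counterbalanced order, with matched light. Because low baselines inflate percentages, she should score light-on minus baseline distance per minute. Within each treatment, she should then subtract the littermates' mean change from the opsin group's and calculate a confidence interval. She should report persistence only if the raclopride interval lies above zero.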